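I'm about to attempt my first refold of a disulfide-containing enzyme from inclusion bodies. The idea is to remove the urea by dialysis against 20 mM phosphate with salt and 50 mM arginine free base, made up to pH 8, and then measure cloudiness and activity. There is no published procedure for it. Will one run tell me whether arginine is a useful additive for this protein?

One cloudy run could make you reject arginine wrongly. The free base drives weak phosphate to about pH 10–10.5, and for at least one enzyme, titrating back down takes away its protection against aggregation.

Set your phosphate to pH 8 first, add the arginine, and split the buffer. Return only one portion to pH 8. Refold an aliquot in each, then compare turbidity and total activity, assaying both at the same pH. Should both fail, reduce the protein concentration or explore other additives. Otherwise, choose pH 8 unless the untitrated portion yields more activity.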